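A hasty reader, seeing a shortened protein capture little of its partner from cell extract, concludes that the deleted piece does the binding. Yet the shortened protein may simply have been destroyed during hours of cold incubation, possibly by the proteasome, which ordinary inhibitor cocktails block poorly.

A crystallographer can be similarly misled. Over weeks in wet ethanol, a normally durable trifluoromethyl group on certain aromatic salts can become a carboxylic acid, so the crystal contains a different compound from the one dissolved. Both samples go on changing while supposedly just waiting.

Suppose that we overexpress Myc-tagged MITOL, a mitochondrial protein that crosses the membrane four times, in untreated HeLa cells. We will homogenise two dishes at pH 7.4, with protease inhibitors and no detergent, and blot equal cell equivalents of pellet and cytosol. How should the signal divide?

Again, an active mixture stands between preparation and measurement. The four anchors invite the same trust as the durable chemical group, and the cocktail again leaves some machinery running. Analogy cannot supply the outcome, but tagged MITOL is known to detach during fractionation, probably pulled out by the ATPase p97. The pellet will understate the mitochondrial share.

Expect bands in both lanes, in no fixed ratio, and do not count on 90% pelleting. For usable fractions, lyse on ice with 10 µM NMS-873, a p97 inhibitor, clear the nuclei, and spin at 3,000 × g followed by 100,000 × g. Process a vehicle sample alongside, because the drug's independent benefit has not been shown.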